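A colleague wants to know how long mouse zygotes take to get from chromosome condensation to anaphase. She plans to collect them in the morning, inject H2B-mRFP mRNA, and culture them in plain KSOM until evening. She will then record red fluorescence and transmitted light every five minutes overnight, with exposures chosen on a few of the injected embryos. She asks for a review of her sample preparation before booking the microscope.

Most people would simply image these embryos with the zona pellucida on, and here that is right. Removing it with acid Tyrode's is worth trying when zygotes are bathed in SPY555-DNA and SPY620-Actin, because that mix reportedly labels stripped ones much more strongly. Her label, however, is translated inside the cell from injected mRNA, and nothing fluorescent has to be taken up from the medium. Stripping would add handling and acid exposure with no staining to improve. She should keep the zona and book the microscope as planned.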